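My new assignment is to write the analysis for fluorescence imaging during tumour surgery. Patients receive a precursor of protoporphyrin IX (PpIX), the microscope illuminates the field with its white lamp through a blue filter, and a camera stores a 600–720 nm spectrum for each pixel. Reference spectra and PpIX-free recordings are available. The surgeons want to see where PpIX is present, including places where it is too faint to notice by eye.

I should model the background as a straight line with an unrestricted slope, then decide detection from each pixel's own uncertainty. My instinct was to require a decline, as autofluorescence would suggest. Yet the filter passes a little unwanted lamp light, and its reflection climbs toward the red. Either contribution can win at a given spot. If I prohibit climbing, the mismatch ends up in my residuals and amplitudes.

So I'll use a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, keeping a and the photoproduct weights cₖ nonnegative while both b terms float. The design matrix A and residual variance s² give me the covariance s²(AᵀA)⁻¹, and from it the 99.99% half-width h for a. Opacity will be max(0, 1 − h/a), or zero if a vanishes. One concentration cutoff would ignore how strongly blood changes sensitivity.

I suspect a forced decline would shrink weak PpIX estimates, but that is an inference. Spiking the blank recordings numerically will tell me how much, and their residuals will show whether a line is enough.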